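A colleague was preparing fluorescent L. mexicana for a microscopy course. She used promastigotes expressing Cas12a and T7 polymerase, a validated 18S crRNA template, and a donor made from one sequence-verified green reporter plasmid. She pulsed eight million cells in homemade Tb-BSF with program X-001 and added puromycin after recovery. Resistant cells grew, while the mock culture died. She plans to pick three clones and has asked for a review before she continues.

The usual small transfection in Tb-BSF has one drawback, which is that it turns only about one L. mexicana cell in a couple of thousand into a transfectant, even with Cas12a cutting. That becomes a problem when a pooled library needs millions of independent integrations. For such work, the Lonza Basic Parasite Nucleofector kit offers roughly 20-fold higher efficiency, and loading 10⁸ cells per cuvette raises the yield further.

Here, however, the donor came from a single verified plasmid. Every correct integrant carries the same reporter, so there is no variant diversity to preserve. Eight million cells should give a few thousand transfectants, and she needs three clones. Buying the kit and growing larger cultures would add expense without improving the teaching strain.

Her procedure was appropriate, and she should carry on as planned. She can clone by limiting dilution under selection, confirm the integration junctions by PCR, and check fluorescence and growth before freezing stocks. The dead mock culture shows that the selection worked, and there is no reason to repeat the transfection.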